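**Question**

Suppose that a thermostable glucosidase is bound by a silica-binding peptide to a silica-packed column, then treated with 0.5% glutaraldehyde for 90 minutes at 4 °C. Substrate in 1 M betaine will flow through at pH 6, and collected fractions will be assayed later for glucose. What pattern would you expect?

**Model answer**

A reversibly attached deposit is exposed to flow, which can both deplete it and carry it elsewhere. Rinsing printed spots of gene-delivery vector seems to contaminate neighbouring spots, possibly in this way.

Here betaine may carry enzyme into the fractions, where it would keep making glucose. Early fractions would flatter the column, and the later decline would resemble inactivation.

This needs confirming on silica, but on zeolite, short, cold crosslinking can require about 10% glutaraldehyde, with 0.5% leaving much enzyme elutable. Treat samples of packing with 0% to 10%, rinse each three times for five minutes in 1 M betaine, and assay liquids and solids. Pack the column using the lowest concentration that gives enzyme-free rinses and active particles.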